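How much can a measurement of the whole tell me about a part? I've been reading about DLC1, which can block activation of the signalling protein Rho at the bottom membrane of cells lining blood vessels. Whole-cell extracts make DLC1 look idle, because active Rho from everywhere else swamps the suppressed pool.

Yeast offers another angle. Average the DNA packaging over a catalogue of unstable transcripts, and a shallow dip appears at their ends. It comes mainly from a minority of entries, possibly stable transcripts filed there by mistake. Confirmed members show no clear dip.

In both cases, something confined to one portion gets spread across the lot, and ends up invisible or seemingly mild and universal.

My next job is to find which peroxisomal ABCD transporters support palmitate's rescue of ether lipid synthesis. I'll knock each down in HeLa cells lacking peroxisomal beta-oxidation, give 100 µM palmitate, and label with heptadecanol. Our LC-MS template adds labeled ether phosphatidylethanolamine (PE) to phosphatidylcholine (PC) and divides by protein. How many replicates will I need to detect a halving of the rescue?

That template is my whole-cell extract. PE corresponds to the bottom membrane, or the catalogue's minority, since palmitate restores it almost fully in the mutant and leaves PC unchanged. PC would contribute scatter without any rescue signal, and I could dismiss a transporter that matters. Palmitate also markedly lowers wild-type PC, through an unsettled mechanism, which would shift my reference.

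Unlike the doubtful transcripts, though, ether PC is a real member of the category, so I'll keep PC(O-37:4) as a separate, secondary readout. The power calculation belongs on PE(O-39:7). I'll run a pilot with 40 µM heptadecanol or vehicle for 24 hours, normalize to PE(14:0/14:0) and protein, and subtract the vehicle values. Then I'll choose enough replicates to detect half of that marker's palmitate-induced rise in the mutant.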